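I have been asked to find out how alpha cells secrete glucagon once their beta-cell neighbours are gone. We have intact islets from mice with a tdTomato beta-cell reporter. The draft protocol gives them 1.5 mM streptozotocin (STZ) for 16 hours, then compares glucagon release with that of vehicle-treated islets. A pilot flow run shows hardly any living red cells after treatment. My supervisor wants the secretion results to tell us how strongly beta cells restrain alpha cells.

Before I interpret glucagon, I need to know that its source is alive. STZ enters through GLUT2, but that does not guarantee the neighbours' survival. Overnight in intact islets, about 1 mM can remove beta cells selectively, whereas 1.5 mM can kill almost everything. I could mistake dead alpha cells for altered regulation.

So I will first treat rested islets with vehicle or 0.5, 1.0 or 1.5 mM fresh STZ for 16 hours. I will pool shed cells from the medium with the dispersed islets, add a bright viability dye and exclude debris. Dying cells lose tdTomato, so I can assign types only to living cells. For each type, survival is its living percentage of all cells, dead included, divided by the same percentage in vehicle. Counting beads will check that recovery is similar.

The secretion work gets a dose where beta survival falls and non-beta survival stays near one, with glucagon staining to confirm that alpha cells remain. Those expected doses come from one laboratory, so my own titration decides.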